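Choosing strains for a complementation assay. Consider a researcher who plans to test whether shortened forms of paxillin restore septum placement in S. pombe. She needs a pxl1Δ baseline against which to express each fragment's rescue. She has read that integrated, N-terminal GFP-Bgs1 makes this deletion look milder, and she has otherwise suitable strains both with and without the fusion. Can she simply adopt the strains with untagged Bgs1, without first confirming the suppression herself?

Yes. GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ, and strains with untagged Bgs1 are the proper source for their size. Why the fusion has this effect remains unexplained, but her choice does not depend on the explanation. A tagged baseline would already be partly rescued before any fragment was added, leaving less defect against which to judge each one.

She should grow wild type, the deletion and each fragment strain to early log phase, all with untagged Bgs1. Staining with Calcofluor White at 50 μg/ml is one convenient way to see septa. With L for cell length and d for the distance from the septum to its nearest tip, percent offset equals 100 × (L/2 − d)/L. The fraction beyond 10% will be close to a third for the deletion and essentially zero for wild type. Each fragment can be placed between her own measurements of those two endpoints, with singly and multiply septated cells counted apart.

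She can begin with the untagged strains straight away.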